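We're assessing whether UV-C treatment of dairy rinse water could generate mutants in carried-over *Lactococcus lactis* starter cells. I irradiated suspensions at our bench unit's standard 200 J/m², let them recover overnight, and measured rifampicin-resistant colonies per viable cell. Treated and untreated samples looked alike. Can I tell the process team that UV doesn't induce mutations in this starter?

Test lower doses before telling them that. Heavy killing can leave too few mutants to count, while recovery hides the deaths. Expose matched portions of independent cultures to 0, 2, 5, 10, 20, 100 and 200 J/m², measuring survival immediately. After dark regrowth, divide each dose's median mutant frequency by the untreated median. Go lower still if the smallest dose responds best or kills heavily. This advice rests on a few pseudomonads, so your series is the check. Until it includes low doses with good survival, call the negative inconclusive.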